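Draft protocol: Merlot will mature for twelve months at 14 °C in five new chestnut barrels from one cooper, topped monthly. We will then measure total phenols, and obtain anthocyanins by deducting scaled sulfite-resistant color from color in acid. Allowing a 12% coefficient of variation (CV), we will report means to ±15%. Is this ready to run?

Comments: One allowance for scatter covers both a direct measurement and a remainder. When most of a signal is deducted, whatever survives carries the variation of both readings on a much smaller base. Aging builds resistant pigment, so your anthocyanin interval may be much wider than promised.

This probably helps explain why matched new oak barrels can give anthocyanin CVs of 30–50% while phenols vary by 3%. At 37%, five barrels deliver ±46%. For chestnut this is only a suspicion, so check before filling.

1. Sample similar year-old wine from individual chestnut barrels.
2. Assay the same samples by sulfite bleaching and by HPLC or the pH-differential method. The latter two can give 3–10% in other wines, though nobody knows why.
3. Solve n = (t × CV/15)² for each assay, using n − 1 degrees of freedom.
4. Choose the assay, then order barrels: about five at a 10% CV, or 26 at 37%.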